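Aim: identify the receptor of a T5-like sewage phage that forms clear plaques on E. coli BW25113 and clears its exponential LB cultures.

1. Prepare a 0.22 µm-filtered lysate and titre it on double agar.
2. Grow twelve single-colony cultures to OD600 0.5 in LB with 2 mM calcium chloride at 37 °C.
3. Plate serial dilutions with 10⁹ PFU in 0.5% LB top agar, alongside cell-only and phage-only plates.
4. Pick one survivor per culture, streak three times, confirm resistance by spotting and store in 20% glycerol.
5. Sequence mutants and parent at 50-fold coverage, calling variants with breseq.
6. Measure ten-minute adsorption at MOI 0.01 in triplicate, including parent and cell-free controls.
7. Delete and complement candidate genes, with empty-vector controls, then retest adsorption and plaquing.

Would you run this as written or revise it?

A colony surviving on a phage plate shows only that killing failed, which can happen without loss of the receptor. Some cells may simply escape exposure, while others may carry phage temporarily and appear protected. With 10⁹ PFU per plate, escape should be uncommon, and three streaks followed by spotting should remove most unstable survivors. T5-like phages are lytic, so stable lysogeny is improbable. The phage-only plates would reveal bacteria carried over in the lysate.

Capsule overproduction or altered lipopolysaccharide could hide an intact receptor, and an intracellular mutation could block growth after entry. The adsorption assay separates surface defects from later blocks, although it cannot alone distinguish masking from receptor loss. Twelve independent cultures help here, because repeated disruption of one outer membrane protein gene would stand out from scattered regulatory mutations. Deletion and complementation then test that gene directly. The usual receptors for this group, such as FhuA, BtuB and FepA, are dispensable in LB, so mutants should be recoverable. Fifty-fold coverage with breseq should also detect the insertion sequence events that often inactivate such genes.

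The adsorption measurement itself follows the disappearance of free infectious phage, which could also result from inactivation or sticking to tubes. The cell-free control covers those losses. Newly released progeny could conceal binding, but ten minutes is well short of the usual latent period for a T5-like phage, and the low multiplicity avoids saturating the cells. Reversible attachment to O antigen is unlikely to confuse matters because BW25113 lacks it. Clear plaques and culture clearing already show that this host expresses a usable receptor, and calcium is supplied to support infection.

If a candidate were irrelevant, its clean deletion would leave adsorption and plaquing intact, so the protocol can reject a wrong answer. Loss of both, followed by restoration with the gene but not the empty vector, would be strong evidence. The risk of misidentification is low, and the protocol can be run as written with good confidence.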